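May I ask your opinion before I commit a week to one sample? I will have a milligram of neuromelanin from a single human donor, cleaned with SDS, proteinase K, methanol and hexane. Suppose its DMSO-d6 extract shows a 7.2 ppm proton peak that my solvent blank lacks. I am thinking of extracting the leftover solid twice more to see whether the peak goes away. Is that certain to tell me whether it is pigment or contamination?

No, although you should still do it. Otherwise you risk writing a separate compound into the structure, since soluble components can survive washing and dominate a first extract.

Use fresh solvent each round, acquire all three spectra identically, and track 7.2 ppm against the persistent dolichol peak at 5.1 ppm. Slender evidence suggests that it disappears within two or three extractions. Even then, it could be either foreign or a small melanic oligomer. If it stays, call it persistent without claiming covalent attachment. If it goes, report a separable compound of unknown origin.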